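Maleimide labelling is meant to attach one dye to one cysteine on a protein. If that cysteine is tied up in a disulfide, long incubation puts dye on amines instead. The protein still glows, and can still respond in a binding assay.

Extra iron is meant to keep an oxygenase active. When the enzyme makes a cyclic peroxide, the supplement can yield an isomer instead, probably by breaking the peroxide bond. Both reagents reach an unintended group and produce a credible substitute.

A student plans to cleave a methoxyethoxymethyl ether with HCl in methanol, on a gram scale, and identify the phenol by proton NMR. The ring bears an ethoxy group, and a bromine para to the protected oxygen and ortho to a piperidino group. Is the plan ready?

Match the parts first.

| Reagent | Unintended target | Substitute |
|---|---|---|
| Maleimide | Amines | Mislabelled protein |
| Iron | Peroxide | Isomer |
| HCl | Brominated carbon | Possibly aryl chloride |

The student risks overestimating both yield and purity.

In closely related methoxymethyl ethers, HCl can exchange bromine for chlorine as well as remove it, probably by reversing bromination. This ether needs a small trial, checked by LC-MS for losses of 44 and 78 mass units. Acid can't be omitted as the iron can, so try HBr. Add 4 equivalents of acetyl bromide slowly in dry methanol at −60 °C, stir for 30 minutes cold and 12 hours at room temperature, and evaporate to the hydrobromide.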